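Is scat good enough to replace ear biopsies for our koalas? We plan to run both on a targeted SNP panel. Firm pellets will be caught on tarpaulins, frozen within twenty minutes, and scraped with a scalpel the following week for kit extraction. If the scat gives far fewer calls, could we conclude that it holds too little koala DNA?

Best answer: Most people would blame decay in the field, but twenty minutes leaves little time for that.

Notice instead that you'd be judging what a surface holds by one way of removing it. Scraping a thin deposit probably gathers only part of it, mixed with whatever it rests on, so a rich source can look poor.

Your deposit is gut cells, resting on leaf residue and inhibitors. The mechanism isn't established, but expect frozen, scraped pellets to miss some two thirds of loci. You could wrongly dismiss scat and go on catching animals needlessly.

Make the comparison with washed pellets, which come close to tissue in completeness. As each is collected, shake it in your kit's starting volume of lysis buffer, keeping it whole. It does need shaking, as a soak achieves little. Take the pellet out, freeze the wash at −20°C and extract just the liquid within a month. Then compare both missing loci and genotype agreement with the biopsies.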